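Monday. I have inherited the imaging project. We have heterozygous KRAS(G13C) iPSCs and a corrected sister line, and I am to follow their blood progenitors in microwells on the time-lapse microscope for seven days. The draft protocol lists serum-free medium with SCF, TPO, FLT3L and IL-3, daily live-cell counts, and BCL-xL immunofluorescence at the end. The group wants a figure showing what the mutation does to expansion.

However good the movies are, one medium gives me only one side of this. These mutants can cycle more and die less than wild type in SCF plus FLT3L, then fall behind once IL-3 is included. Following the draft, I might label the mutation simply harmful. Perhaps RAS helps under weak stimulation and causes stress under IL-3, though that is unproven.

I need three arms: SCF plus FLT3L, the same with IL-3, and all four factors. I will seed equal numbers of sorted lineage-negative CD34+CD43+ cells so that poorer mutant differentiation stays out of the comparison. For each arm I will divide live mutant cells by live corrected cells and see whether IL-3 takes the ratio below one.

The software must record deaths, and parallel wells will get EdU and Annexin V/7-AAD. Washing for immunofluorescence removes many dead cells, so bright BCL-xL will tell me only about those remaining.

Other groups do not all see this pattern. I will check it across separate differentiations before drawing the figure.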